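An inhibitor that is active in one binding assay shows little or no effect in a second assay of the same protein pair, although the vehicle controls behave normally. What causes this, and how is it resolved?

Most often, the two assays demand different amounts of competition. An inhibitor that works with both proteins near their KD can look inactive when the competing partner is in large excess, or when beads, surfaces or GST dimers add avidity. Titrate the proteins down to the lowest level that gives a reliable signal, ideally at or below the KD, and run a full dose response.

Next comes timing. A tight, preformed complex may dissociate too slowly for the inhibitor to act, while washes can remove a weak inhibitor and allow rebinding. Preincubate it with its target for 30 minutes, keep it in the washes, and check that the result holds with longer incubation.

The free inhibitor concentration may also be lower than intended, through precipitation, degradation or adsorption to beads, plastic or BSA. Normal vehicle controls cannot reveal this. Measure what remains in solution by absorbance or HPLC after a mock assay, then change the offending component. Match salt, pH and reducing agent as well.

Alternatively, the positive result may be the false one, caused by aggregation, optical interference or disruption of tag capture. Repeat it with 0.01% Triton X-100, and test the compound against the detection reagents alone or an unrelated pair with the same tags. If the constructs differ, a full-length protein may also make contacts that an inhibitor of the peptide interaction cannot overcome.

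The quickest way to sort these out is to run a known competitor, such as the unlabelled binding peptide, in both assays. If it also fails in the second, that assay is too stringent. If it works in both at a comparable multiple of its IC50, suspect loss of your compound or an artefact in the first.

If they still disagree, measure direct binding by SPR, ITC or NMR. Saturable binding with sensible stoichiometry, at concentrations consistent with the inhibition, supports a real inhibitor, especially if a close inactive analogue does not bind.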